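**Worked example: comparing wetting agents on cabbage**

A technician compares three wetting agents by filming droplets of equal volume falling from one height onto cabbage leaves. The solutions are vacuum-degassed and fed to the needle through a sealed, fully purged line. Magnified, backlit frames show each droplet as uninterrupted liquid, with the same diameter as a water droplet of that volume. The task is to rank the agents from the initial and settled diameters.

Dividing by an imaged initial diameter assumes that the droplet is liquid throughout. The assumption can fail when surfactant solutions are pipetted, since trapped bubbles inflate that diameter and depress the ratio. Wetted area at equal liquid volume is then the proper basis for ranking. In this example, the droplets are visibly free of air and match water in size, so the assumption holds. Calculate the ordinary spreading factor, β = D/D₀, where D is the settled diameter and D₀ the initial one, and order the agents by their means, reporting the uncertainty.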